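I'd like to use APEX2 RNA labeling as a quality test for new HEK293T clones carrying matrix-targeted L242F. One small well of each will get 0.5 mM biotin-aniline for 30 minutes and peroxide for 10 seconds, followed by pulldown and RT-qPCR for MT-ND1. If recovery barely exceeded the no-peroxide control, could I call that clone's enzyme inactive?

Your test judges a catalyst by its output, using a substrate dose set for a different job. Whenever the dose holds output down, a sound catalyst can look faulty. Your 0.5 mM comes from protein labeling and restricts RNA yield, so with so few cells you might discard usable clones.

Screen with 5 mM biotin-aniline. It recovers significantly more RNA, even with a 10-second pulse, without evident loss of specificity or appreciable toxicity from the probe itself. Avoid 5 mM biotin-phenol, whose off-target capture could make a good clone look mistargeted. Load for 30 minutes at 37°C, pulse with 1 mM peroxide, and assay nuclear XIST beside MT-ND1. Suspect the enzyme only if a clone fails at 5 mM while an equal number of known active cells passes.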